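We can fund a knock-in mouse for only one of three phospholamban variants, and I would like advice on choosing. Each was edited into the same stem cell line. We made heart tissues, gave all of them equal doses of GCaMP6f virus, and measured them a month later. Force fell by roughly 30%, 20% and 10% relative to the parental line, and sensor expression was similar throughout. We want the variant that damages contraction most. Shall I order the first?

Hold the order until you have ranked the variants in tissues without GCaMP6f. The sensor binds Ca²⁺ all month, which can ease a mutant's disease while costing healthy tissue a little force. It could hide half or more of one variant's deficit and none of another's, enough to reorder your list despite equal expression. For now, those percentages apply only to sensor-expressing tissues and may be substantial underestimates.

First, split each of the four lines into no-virus, empty-vector and GCaMP6f groups. Begin with eight tissues per group, use equal viral doses, and repeat with independent differentiations.

Second, read post deflection with age, stimulation rate and external Ca²⁺ held constant. For every variant and group, find R, the mean variant force divided by the corresponding parental mean. Rank by 1 − R in the no-virus groups. This ranking should choose your mouse, with more batches if the leaders cannot be separated.

Third, compare empty vector with no virus to identify transduction effects. Calculate I = R(sensor) / R(empty vector) for each variant, taking confidence limits from the genotype-by-vector interaction on log force with batch included. A value above one signals a concealed deficit. Combine groups only where the limits exclude meaningful distortion.

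Fourth, examine absolute forces. A weakened parental line shifts all the ratios together, whereas unequal rescue can change their order.

Fifth, collect transients from the sensor groups as potentially rescued readings. Check them against sensor-free cells given a short Fura-2 load, which adds buffering only briefly. Measure time to 80% decay as well as amplitude and decay constant.

Finally, follow up any rescue with an unrelated buffer such as parvalbumin, checking that it reaches the cytosol. Measure BiP transcripts and phosphorylation of AMPK and pyruvate dehydrogenase. Stress may improve without a clear gain in force.

Support for this effect is limited to one p.Arg14del background. Your variants could show no bias or the opposite one, which the third step will reveal.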